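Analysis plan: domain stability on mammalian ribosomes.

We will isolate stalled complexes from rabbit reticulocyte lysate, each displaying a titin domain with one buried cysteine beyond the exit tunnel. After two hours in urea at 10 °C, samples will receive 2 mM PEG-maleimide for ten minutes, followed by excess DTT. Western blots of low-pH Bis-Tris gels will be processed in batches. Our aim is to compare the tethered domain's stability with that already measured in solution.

Band identification will precede batch processing. A shared template could miss signal because peptidyl-tRNA may migrate further after incubation at intermediate urea concentrations, even once SDS has been added. This behaviour is documented for only one protein system and its mechanism is unsettled, so we will establish its extent in our material.

We will first run the series without PEG-maleimide, loading each incubated sample with and without RNase A digestion. If a dip disappears into a level free-chain row, we will attribute it to the tRNA and will not score it as unfolding or degradation. Remaining unevenness will prompt checks of digestion, proteolysis and gel quality.

Boxes will then be placed individually around resolved bands. Using linear exposures, we will fit labelled/(labelled + unlabelled) to a + bK/(1 + K), where K = exp[m([urea] − C)/RT], a is the baseline and b the amplitude. We will fix the slope m at its solution value, assuming it transfers, and report stability as m times the midpoint C. Only points below about 3 M will be used, subject to an independent check that these ribosomes remain assembled.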